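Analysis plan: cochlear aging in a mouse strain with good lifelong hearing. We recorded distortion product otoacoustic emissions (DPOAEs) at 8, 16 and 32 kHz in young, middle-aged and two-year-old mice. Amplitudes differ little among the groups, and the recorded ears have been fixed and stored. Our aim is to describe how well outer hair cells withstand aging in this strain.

A report of minimal cell loss based on these amplitudes could overstate survival two- to fourfold. Old, well-hearing mice can produce nearly youthful emissions with roughly half to three quarters of the outer hair cells missing at the nominally matching place. Loss can start at the apex, making 8 and 16 kHz especially misleading. Those magnitudes rest on males of one strain, so we will measure survival ourselves.

1. We will label whole mounts from all three ages with phalloidin and an antibody to myosin VI.
2. We will sample from apex to base, including each tested place, and record distances from the apex.
3. We will count inner and outer hair cells separately per 100 micrometers, adding fields where loss is patchy.
4. We will calculate percent survival as 100 × old density / mean young density, matching strain and place.
5. We will compare survival with amplitude change at each frequency.

Disagreement will prompt a check of the frequency map and neighboring fields. Confirmed low counts will stand, however normal the emissions look.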